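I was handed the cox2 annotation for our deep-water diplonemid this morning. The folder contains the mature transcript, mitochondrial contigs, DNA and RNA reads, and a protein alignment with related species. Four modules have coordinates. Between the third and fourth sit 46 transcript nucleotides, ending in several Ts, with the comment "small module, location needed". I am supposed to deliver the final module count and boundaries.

That comment assumes more than we know. An aligner would leave the same hole if an ordinary module ended in a dense patch of A-to-I and C-to-U editing. Coverage and reading frame would look fine either way, and a smaller search word could still miss it. I should test the neighbours before hunting elsewhere.

I'll cut out 60 genomic bases directly after match three and 60 directly before match four, both in transcript orientation. In copies of these and of the cDNA, I'll turn every G into A and every T into C. Then I'll push each alignment into the hole with no gaps. One neighbour might supply everything, or they might share it.

Recoding also hides changes in the wrong direction, so I must put the original letters back. Only genomic A under cDNA G and genomic C under cDNA T count as edits. The chance of fitting L recoded bases is 0.5^L with equal base frequencies, so twenty would be persuasive and three would not.

Those final Ts need no template, because appended uridine runs can reach about 50 nucleotides. If the genome offers T or C there, I'll flag the boundary as ambiguous.

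If the extensions fit, I'll enlarge the modules, keep the count at four, and record substitutions and appended uridines separately. For verification, I'll remap the RNA with a reduced-alphabet aligner, rule out variants in the DNA reads, and look for precursors running from module body through the stretch into unprocessed flank. The edited protein should generally resemble its homologues more closely, though I won't expect relatives to share individual sites. Should we need direct evidence of inosine, we can use glyoxal treatment, RNase T1 cleavage and primer extension.

If neither flank fits, I'll search every contig and raw DNA read with the same tolerance. A real module could lie on an unsampled chromosome, and evidence on how often editing mimics one is thin. Without a source, my entry will read "unassigned".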